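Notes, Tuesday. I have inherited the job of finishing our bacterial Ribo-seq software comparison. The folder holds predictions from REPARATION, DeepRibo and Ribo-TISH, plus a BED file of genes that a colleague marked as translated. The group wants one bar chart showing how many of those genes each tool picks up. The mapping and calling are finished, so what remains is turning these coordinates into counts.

First I need to define "picks up." Joining on stops is tempting, but Ribo-TISH tends to report stubs within bacterial genes, and a stub in frame would score as well as a complete ORF. I need length to count. I'll demand one prediction on the gene's strand, with the overlap spanning at least 70% of both. The chart then gets three bars per tool, at 1%, 70% and 90%, with 70% as the headline. If a tool's bars collapse as the cutoff tightens, I'll open the dropped loci and see whether its calls are truncated.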